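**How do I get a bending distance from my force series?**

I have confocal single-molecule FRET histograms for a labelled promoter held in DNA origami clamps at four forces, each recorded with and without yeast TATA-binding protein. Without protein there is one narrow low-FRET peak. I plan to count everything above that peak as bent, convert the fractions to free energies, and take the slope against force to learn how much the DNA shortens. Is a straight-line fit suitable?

**Best answer**

Samples containing both protein and origami can show intermediate FRET density that does not report bending. Your protein-free peak cannot exclude this, because one of the two ingredients is missing. Check the fractions before fitting any line.

1. Most importantly, measure the same labelled promoter as a free duplex, with and without protein. Keep the buffer, concentrations and burst selection as they were on origami. This locates the true unbent and bent peaks.
2. Add a clamp with its spring strand cut, again with and without protein, to see what the carrier does without tension.
3. Compare all forces, and any other sequences and proteins you have. Middle density that is missing from the duplex but persists on protein-containing origami, even at zero force, counts as background. If it occurs on the duplex or follows force or added factors, leave its area free and investigate dye effects, a real intermediate or fast exchange.
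4. If it is background, fit protein-free data with one Gaussian and the rest with three, fixing the middle area. Take that area from normalised histograms with well-separated outer peaks. A floating area can swallow real signal, while omitting the component distorts its neighbours.
5. Calculate f = A_bent/(A_bent + A_unbent), then ΔG = −kT ln[f/(1 − f)]. At constant protein concentration, the slope against force estimates the shortening, provided that distance is roughly constant.
6. Inspect the residuals at every force, recalculate the slope over a plausible range of fixed areas, and report the component with its controls.

Your threshold would add m(1 − f) to each fraction, where m is the background's share of events. That matters most at high force, where bending is rare, so your distance would come out too small.

The background's cause is unknown, and only controls justify excluding it. Position alone never does, since a real bent peak can overlap it.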